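In C. elegans, a GFP hairpin RNA expressed in the hypodermis (skin) strongly silences hypodermal GFP without visibly dimming the scm::GFP reporter in adjacent seam cells. Assuming that worm RNA interference (RNAi) always spreads would wrongly predict that both go dark. The promoter behind this sparing is apparently dpy-7syn1, a hypodermis-only variant of dpy-7.

Why the reporter stays bright is unknown. Little RNA may reach the seam, or this bright multicopy reporter may hide knockdown that would affect an endogenous gene.

A workable recipe starts in a strain with normal RNA transport. Join a promoter, an outron (a leader removed by trans-splicing), a few hundred base pairs of target exon, srf-3a intron 5, the same fragment inverted, and the p10 3′UTR. For the hypodermis, use dpy-7syn1, which has two altered GATA sites. The native promoter is weakly active in dividing seam cells, so it risks direct knockdown there.

When feeding RNAi causes arrest or sterility, study a gene's seam role by driving its hairpin with the srf-3a first intron fused to a minimal pes-10 promoter. Compare carriers with non-carriers. For the essential gene nath-10, this alters seam cell number without larval lethality, although survival doesn't prove confinement. Against GFP, this driver abolishes seam signal in about half of carriers and strongly reduces it in another third.

Sparing isn't established for endogenous genes, single-copy reporters, other doses, stages or tissues, or the seam-to-hypodermis direction, so test those cases. Still expect spread from neurons, whose hairpins silence many tissues including the seam, and from the pharynx, whose double-stranded RNA silences nearby muscle. Feeding RNAi is also systemic, and is enough when animals can be scored and the site of action doesn't matter.

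Results on spread differ between labs, so check your own line. Test your promoter with a GFP hairpin against reporters in both tissues, ideally single-copy. Identify carriers with a red co-marker, and compare them with non-carrier siblings at the same stage and the same unsaturated exposure.

If the target tissue stays bright, make new lines.

If both tissues dim, first retest in a sid-1 mutant, which cannot import silencing RNA. Restored signal in the neighbor, with the target still silenced, indicates transport, so use that background. Continued silencing of both suggests promoter leakage, so verify the promoter or lower the transgene dose.

If only the target tissue dims, proceed with your gene. When your conclusion depends on the neighbor being spared, confirm that the gene's transcripts are undiminished there by single-molecule fluorescence in situ hybridization.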